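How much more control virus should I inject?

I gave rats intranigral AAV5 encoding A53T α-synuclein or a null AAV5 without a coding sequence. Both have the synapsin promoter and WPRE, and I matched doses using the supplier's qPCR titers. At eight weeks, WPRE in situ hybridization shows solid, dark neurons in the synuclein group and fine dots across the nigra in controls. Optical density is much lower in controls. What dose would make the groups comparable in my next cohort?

Best answer: Don't increase the dose on this evidence. Fine dots across the nigra are what a well-delivered null should give you.

Your probe reports RNA, so density depends on what cells do with the transcript as well as how much vector arrived. Coding transcripts tend to fill the cell, while RNA without an open reading frame probably stays in the nucleus or breaks down sooner. The null can look weaker even at a higher dose, and even when synuclein has killed many neurons. Adding virus to match the darkness risks gliosis in your controls.

Here is what I would do.

1. Retiter both stocks by droplet digital PCR and match doses on those values. A qPCR titer can differ by about twofold.
2. Write into the next protocol that faint, punctate null signal is acceptable. Don't demand equal density, divide outcomes by it, or drop rats below a common intensity.
3. Set detection using pilot slides and uninjected tissue, making sure single dots register above background.
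4. On serial sections, draw around the region containing labeled cells. Divide its summed area inside the nigra by the summed nigral area, and compare that coverage between groups. Counting positive pixels would just favor filled cells again.
5. Record dots versus filled cells at high power with a nuclear counterstain. Compare density only among rats given the same construct.
6. If you need a number showing equal delivery, measure tissue vector DNA in extra rats before degeneration starts.

Missing or off-target labeling would be a reason to troubleshoot the surgery or assay. If you ever include a higher null dose, look for a wider labeled region.

The evidence behind this expectation is narrow and the mechanism is inferred, so there is no correction factor. The DNA measurement will tell you whether it holds for your pair.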